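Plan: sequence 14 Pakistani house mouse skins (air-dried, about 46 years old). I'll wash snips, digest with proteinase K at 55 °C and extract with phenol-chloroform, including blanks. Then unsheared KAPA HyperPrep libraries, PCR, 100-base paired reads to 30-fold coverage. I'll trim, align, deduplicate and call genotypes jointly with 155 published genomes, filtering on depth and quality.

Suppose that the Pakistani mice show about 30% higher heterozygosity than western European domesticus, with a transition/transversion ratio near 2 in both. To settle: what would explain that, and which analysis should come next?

Your skins differ from most published samples in preservation as well as ancestry, and joint calling won't cancel an error confined to them. The obvious candidate is cytosine deamination, which produces false C-to-T and G-to-A calls. Those are all transitions, though. Starting from 100 heterozygous sites, about 67 transitions and 33 transversions, adding 30 through damage would raise the ratio to roughly 2.9. Provided your ratio near 2 describes each group's heterozygous calls, transversions have risen by about 30% too, so deamination can explain little of the excess. At good depth, scattered damaged bases also rarely pass as heterozygotes.

Shorter fragments and greater divergence from the largely domesticus reference could also affect mapping. Misaligned paralogues can add heterozygotes, while reference bias tends to remove them. A 30% excess would take on the order of a million false calls per mouse, which is unlikely after depth and quality filtering, with heterozygosity expressed per callable base.

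The likeliest explanation is real diversity. Pakistan lies within the species' ancestral range, where castaneus-related populations are large and variable, whereas western European domesticus passed through colonisation bottlenecks. An excess of 30% is, if anything, modest for that contrast.

Next I would establish ancestry, using PCA and ADMIXTURE against all three subspecies, followed by f3 and D statistics to distinguish a diverse lineage from an admixed one. Runs of homozygosity will show how much of the gap reflects recent inbreeding. A transversion-only rerun is a cheap confirmation, and I expect the difference to persist.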